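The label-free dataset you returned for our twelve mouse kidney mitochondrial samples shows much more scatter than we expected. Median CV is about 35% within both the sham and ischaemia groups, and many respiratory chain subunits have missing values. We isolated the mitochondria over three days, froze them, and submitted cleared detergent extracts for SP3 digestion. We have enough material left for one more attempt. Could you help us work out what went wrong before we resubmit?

Our best bet is uneven membrane extraction, with respiratory complexes lost during clearing. Before resubmitting, check these in order:

1. Blot any saved pellets and extracts for a respiratory subunit. Strong pellet signal indicates incomplete extraction, so use 2% to 4% SDS with sonication and clear at room temperature.
2. Send us the isolation dates so we can check for clustering by day and varying mitochondrial purity. Batch adjustment and normalising to mitochondrial proteins may rescue the data, provided each day included both groups.
3. We should review peptide yields, missed cleavages and QC runs, since SP3 losses or instrument drift would need fixing here.

Pilot the extraction in triplicate on spare mitochondria, aiming for CVs below 20%. Then extract all twelve together, submitting about 20 µg each for randomised DIA acquisition to reduce missing values.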